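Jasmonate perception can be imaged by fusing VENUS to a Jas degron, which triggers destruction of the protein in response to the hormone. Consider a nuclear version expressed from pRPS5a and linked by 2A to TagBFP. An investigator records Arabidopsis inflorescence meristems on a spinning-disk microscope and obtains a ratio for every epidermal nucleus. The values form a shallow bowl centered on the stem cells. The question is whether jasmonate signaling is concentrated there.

The conventional analysis treats low VENUS/TagBFP as high signaling, which assumes that the ratio would otherwise be uniform. In this tissue, that assumption fails. The pRPS5a-driven VENUS-2A-TagBFP backbone produces a central depression without any degron, so changing the hormone being sensed does not remove the risk. Its cause is unknown, and its depth must be measured locally.

Record a nuclear, degron-free line on the same microscope with the same settings. Register the meristems by center and primordium position, and use a single cell layer. Express each control ratio relative to that meristem's peripheral median. Average these values across plants, in bins fine enough to resolve the stem cells, to obtain B(x). Divide the sensor ratios by B(x) and display both maps. This division presumes a common multiplicative bias and has not been validated.

For inference, take each plant's uncorrected center/periphery ratio, divide the sensor mean by the control mean, and bootstrap plants in both groups. Central enrichment is supported only when this quotient falls convincingly below one. Finally, confirm that applied jasmonate lowers the ratio in the sensor line alone.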